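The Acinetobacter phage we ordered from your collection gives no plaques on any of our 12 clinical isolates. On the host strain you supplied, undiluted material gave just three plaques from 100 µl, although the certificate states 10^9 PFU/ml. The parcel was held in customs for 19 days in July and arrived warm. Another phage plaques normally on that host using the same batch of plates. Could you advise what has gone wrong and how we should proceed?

The phage was most likely inactivated by heat during the customs delay. Your count equals about 30 PFU/ml, far too low to tell whether your isolates are susceptible. Please send us your order number and these results to request a replacement, and have import documents ready before dispatch.

Meanwhile, you can probably recover it:

1. Pick each plaque into 200 µl of SM buffer and replate on the supplied host. If those plates are gone, plate the remaining material.
2. Prepare nearly confluent plates from a fresh plaque, soak each with 5 ml of SM for several hours, then centrifuge and filter at 0.22 µm.
3. Titre, aiming for 10^9 PFU/ml, and store at 4°C.
4. Spot dilutions on your isolates alongside the host.

All 12 could still be negative, as Acinetobacter phages are often capsule specific. Lawns can also miss infection in A. baumannii, so before calling them resistant, passage a low phage dose with each in broth and titre on the supplied host to check for replication.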